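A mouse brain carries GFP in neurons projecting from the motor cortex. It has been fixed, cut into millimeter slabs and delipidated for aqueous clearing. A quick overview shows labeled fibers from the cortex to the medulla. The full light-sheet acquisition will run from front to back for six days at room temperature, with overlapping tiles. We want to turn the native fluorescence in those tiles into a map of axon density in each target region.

Consider an axon with starting brightness B. Before being recorded, it waits for time t and receives light dose D, including spillover from neighboring tiles. Approximating both losses as exponential gives

I = B × exp(−kt) × exp(−bD),

where k describes storage fading and b describes bleaching. The axon is detected only if I exceeds a threshold T, which requires

kt + bD < ln(B/T).

Since t increases toward the medulla, faint axons there drop out first. Turning down the laser reduces D but leaves kt untouched. We therefore want a medium that raises B and lowers both rates.

EDTP (Quadrol, distinct from EDTA) at 1% by weight serves this purpose, although its mechanism is unknown. Expect cleared tissue to be roughly one and a half times as bright, with modestly slower bleaching. The procedure follows.

1. Combine 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water. Measure refractive index and pH. Extra EDTP risks changing tissue size.
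2. Soak the slabs at 25 °C in the dark until transparent, renewing the liquid daily. One day for brightening is a reasonable guess.
3. Embed in 2% agarose in this mixture, setting it at 4 °C.
4. Fill the bath with the mixture too, or diffusion will remove the additive.

The reduction in k rests mainly on qualitative evidence, so first run neighboring spare slices through your schedule with and without EDTP. Add a pH-matched control, because alkalinity itself affects GFP. Starting after equilibration, calculate

R = (final signal − background)/(initial signal − background).

Regions viewed only at the endpoints estimate exp(−kt). Dividing R in fully exposed regions by that value estimates exp(−bD). Neither rate becomes zero, so keep exposure low, verify tissue dimensions, and finish the real acquisition by revisiting tile one.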